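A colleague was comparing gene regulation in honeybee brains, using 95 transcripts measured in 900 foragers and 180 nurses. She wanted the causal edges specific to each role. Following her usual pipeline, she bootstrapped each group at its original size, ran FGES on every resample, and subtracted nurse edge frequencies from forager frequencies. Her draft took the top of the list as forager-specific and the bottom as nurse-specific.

The forager half of this analysis should stay. Some weak shared edges will rank highly because 900 bees expose more than 180 can, but evening out the groups would usually do more harm by erasing true forager edges.

The nurse half deserves its own calculation. Reading the list backward penalizes each nurse edge with a frequency obtained from five times as much data. She should repeatedly select 180 foragers without replacement, rerun FGES, and rank by the nurse bootstrap frequency minus this new forager frequency. The penalty tends to shrink, while power to detect nurse edges is unchanged. She can expect a similar or higher AUROC, although precision does not reliably improve.

To see how this plays out for her bees, she should simulate paired networks with 900 and 180 observations, compare both nurse scores on AUROC and precision-recall area, and take the cutoff with the best F1 for each role. The draft should call the edges candidates, since these scores are not significance tests.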